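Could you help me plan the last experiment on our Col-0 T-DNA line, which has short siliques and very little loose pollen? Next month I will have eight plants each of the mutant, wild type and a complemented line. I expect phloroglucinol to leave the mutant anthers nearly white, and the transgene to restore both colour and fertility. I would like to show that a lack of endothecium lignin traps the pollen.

Spend those plants mainly on finding out whether any pollen is trapped. The cand1-3 mutant also stains very weakly, yet its anthers retain roughly normal lignin autofluorescence and open on time. Its pollen mostly aborts. Your line could behave either way, and complementation won't distinguish them, because one gene can affect staining and fertility independently.

From at least three plants per genotype, section anthers at stages 11 to 13 and stain with toluidine blue. Look for an open septum at 12 and an open stomium at 13, and call an anther indehiscent only at 13. Follow the pollen throughout, as losses can appear after 11.

In parallel, put whole anthers into Alexander stain. Green, collapsed grains in anthers that open mean abortion. Purple grains in anthers that stay shut mean failed dehiscence, and collapsed grains in shut anthers mean both.

For another view of the wall, image cleared anthers by confocal microscopy, exciting at 405 nm and collecting at 420–530 nm with fixed settings.

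Describe the white anthers as altered in lignin content or composition, and claim trapping only if they are still closed at stage 13.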